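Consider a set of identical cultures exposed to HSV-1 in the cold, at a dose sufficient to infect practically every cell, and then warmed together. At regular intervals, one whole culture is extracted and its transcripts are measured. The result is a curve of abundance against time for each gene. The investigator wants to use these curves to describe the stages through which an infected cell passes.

Suppose a cell begins expression at time T and then follows a program g(t − T). An extract reports the average of g(t − T) over all cells. Every transition is thus smeared by the distribution of T, and a sample represents one stage only when that distribution is narrow.

Now write T = E + N, where E is the time to nuclear entry and N is the subsequent wait. If they are roughly independent, Var(T) = Var(E) + Var(N). Controlling entry shrinks only the first term. For HSV-1 the second appears large, so even simultaneous nuclear entry leaves the middle half of onsets spread over most of an hour.

The useful controls must therefore narrow T as a whole. Temperature is the strongest, with 39°C compressing onset relative to 37°C while hardly moving the median. Dose comes next. The infected fraction, 1 − exp(−MOI), passes 99% at a multiplicity of 5, but contains no time term. Going to 20 roughly halves the gap between first and median onset, though it scarcely alters the interquartile range.

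These considerations give the procedure.

1. Adsorb at MOI 20 for one hour at 4°C, rocking every 15 minutes. Prior serum starvation is unnecessary.
2. Wash once in cold PBS.
3. Define time zero by a fast shift to 39°C. Small chambers take one volume of ice-cold medium and, immediately, four volumes at 42°C. Test larger formats in a dummy well.
4. Maintain 39°C without interruption, alongside time-matched mocks that reveal the effects of heat.
5. Measure T at both temperatures by imaging a few hundred reporter nuclei per well every ten minutes. Onset is where a quadratic fitted to the early trace meets baseline. Compare interquartile ranges and the more outlier-prone first-to-median intervals across replicate wells.

Verify with a native viral gene, because the basis is chiefly a heat-responsive reporter in Vero cells, and late-stage benefit is uncertain. Questions requiring 37°C or low doses must tolerate the broader distribution.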